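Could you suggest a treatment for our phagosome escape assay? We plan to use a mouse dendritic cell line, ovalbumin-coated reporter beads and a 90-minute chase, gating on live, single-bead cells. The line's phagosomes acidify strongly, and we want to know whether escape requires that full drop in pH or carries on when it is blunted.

People often fear that a drug will add dead, leaky cells to the count, but your live gate excludes them.

With any inhibitor, I ask whether the argument needs it to be perfect. Repressed T7 promoters in bacteria keep expressing, for example, which spoils models that assume silence. Likewise, 0.5 µM bafilomycin A1 can leave mild acidification, probably enough for escape that ammonium chloride blocks. That varies between labs, so anyone claiming pH independence should check pH directly and neutralise a second way.

That error requires treating "reduced" as "zero", and your question doesn't. A phagosome that acidifies only slightly is just the blunted condition you want.

So use the usual treatment: 0.5 µM bafilomycin throughout the chase, against matched vehicle. If escape holds up, write that it was not detectably reduced, suggesting that strong acidification is not required.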